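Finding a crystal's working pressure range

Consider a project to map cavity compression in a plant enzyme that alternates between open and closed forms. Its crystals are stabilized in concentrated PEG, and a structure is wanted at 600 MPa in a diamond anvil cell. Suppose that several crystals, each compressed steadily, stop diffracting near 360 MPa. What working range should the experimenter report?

Reporting 360 MPa as the limit would confuse one route's failure with the crystal's capacity. Trigonal H-Ras crystals in concentrated PEG lose diffraction under continuous compression, yet diffract well beyond that point after a night at lower pressure. The reason is unknown, and this enzyme may behave differently. Since its failure is reproducible, hold a fresh crystal overnight near 240 MPa, taking two-thirds of the failure pressure as a first guess, then climb to 600 MPa. Adopt the hold if diffraction is usable. Otherwise, try a much slower ramp, another medium or another crystal form.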